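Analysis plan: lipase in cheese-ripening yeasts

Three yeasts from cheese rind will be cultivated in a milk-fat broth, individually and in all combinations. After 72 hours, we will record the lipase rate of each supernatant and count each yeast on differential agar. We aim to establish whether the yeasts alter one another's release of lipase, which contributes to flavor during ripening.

Lipase may plateau with density, so multiplying per-cell output by mixed-culture counts could create false interactions, even for yeasts that merely decline. Each yeast will therefore be grown alone across its observed densities, with fat content and harvest time fixed. We will fit activity against density n as un/(K + n), with maximum u and half-saturation density K, and compare a proportional fit. After confirming that supernatant rates add, we will total the curves at mixed-culture counts. Departures from that total will be reported as apparent secretion changes, with the unadjusted monoculture sum shown as a benchmark.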